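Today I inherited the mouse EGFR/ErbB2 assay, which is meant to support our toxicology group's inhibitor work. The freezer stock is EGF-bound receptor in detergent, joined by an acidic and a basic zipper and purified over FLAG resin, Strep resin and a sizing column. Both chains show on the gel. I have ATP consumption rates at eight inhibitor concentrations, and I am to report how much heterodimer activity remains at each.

I first need to know whose activity is being inhibited. EGF favors EGFR homodimers, which can make up about half of a stock purified this way without spoiling the gel. My curve could largely belong to them.

I will get the EGFR:ErbB2 molar ratio, R, by quantitative mass spectrometry on this stock. Assuming just two kinds of dimer, the heterodimer fraction is f = 2/(R + 1), so R = 3 would mean half. Cryo-EM counts taken before discarding classes can provide a rough check.

Next I will run EGFR alone under identical conditions. At each dose, using rates per dimer, I will calculate k_hetero = [k_stock − (1 − f) × k_homo]/f and carry through the uncertainty in f.

That assumes independent contributions, so I want an experimental comparison. In the human pair, swapping EGFR's dimerization arm for a flexible linker breaks homodimers but preserves HER2 binding and phosphorylation. I must confirm that the mouse equivalent behaves likewise and measure its composition. Meanwhile, my plot gets the label "whole preparation, homodimer contribution undetermined."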